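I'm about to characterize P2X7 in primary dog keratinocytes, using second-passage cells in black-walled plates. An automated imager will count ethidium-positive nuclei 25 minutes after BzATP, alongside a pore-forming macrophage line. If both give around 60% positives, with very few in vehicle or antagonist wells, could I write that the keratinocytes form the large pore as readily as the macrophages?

**Best answer:** You would be inferring equal capability from equal scores on a marker. When the marker demands less than the function does, it also labels cells that fall short. Stem cell researchers meet this when batches of pancreatic precursors have similar identity staining but produce very different numbers of insulin-making cells.

Your marker is the entry of a small cation, while your claim concerns a pathway for cations up to about 900 Da. Any keratinocytes with narrower permeability would inflate your figure.

Matching ethidium counts therefore wouldn't establish the pore. A corneal epithelial line can give just such a match while excluding the larger TO-PRO-3. That is thin evidence about dog skin, but reason enough to check.

Add parallel TO-PRO-3 wells for both cell types, with the same controls. Replace the single image with frames every few seconds for at least 20 minutes at 37°C, and compare time to first uptake, since equal endpoints can hide a late start. Claim the pore only with antagonist-sensitive entry of both dyes.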